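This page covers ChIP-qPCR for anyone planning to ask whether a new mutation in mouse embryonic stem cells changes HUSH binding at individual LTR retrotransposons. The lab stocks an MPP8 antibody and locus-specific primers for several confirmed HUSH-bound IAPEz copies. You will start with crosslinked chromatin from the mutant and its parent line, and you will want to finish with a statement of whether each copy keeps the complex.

Measure TASOR in both lines before making that statement.

1. Precipitate TASOR and MPP8 from the same chromatin, because TASOR defines HUSH and MPP8 is shared. After WDR82 knockout in mouse stem cells, read-scaled MPP8 ChIP-seq signal rises at HUSH-bound IAPEz while TASOR falls. Other mutations may differ.
2. Compare mutant with parent as percent input, which avoids scaling to total reads.
3. Follow TASOR, since MPP8 that holds or rises as TASOR drops is misreporting HUSH.
4. If you have only MPP8, record its value and leave the HUSH column blank.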